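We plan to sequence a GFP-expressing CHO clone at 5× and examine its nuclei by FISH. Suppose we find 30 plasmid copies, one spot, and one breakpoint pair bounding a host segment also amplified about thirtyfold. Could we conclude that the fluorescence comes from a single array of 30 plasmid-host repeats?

You would be treating the only arrangement found as the only one present. When detection depends on junctions, arrangements with few of them tend to go unseen, and their contents get attributed elsewhere.

Your amplified junctions should be conspicuous, but a plasmid-only concatemer would offer just two. You could overcount the mapped array and credit it with another's expression. Integrated HPV can conceal virus-only arrays, probably for this reason. For your plasmid, it's a suspicion to test.

One spot, one breakpoint pair and roughly equal copy numbers wouldn't settle it, since nearby spots merge and depth estimates are approximate. First run a Southern blot with a plasmid probe and an enzyme that cuts the plasmid once. Head-to-tail copies should give a plasmid-length band, and alternating repeats the predicted junction bands, whose share of the signal estimates their share of copies. Add fiber-FISH with plasmid and flank in different colours, counting plasmid-only fibers as well. If both arrangements appear, leave the source of the fluorescence open.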